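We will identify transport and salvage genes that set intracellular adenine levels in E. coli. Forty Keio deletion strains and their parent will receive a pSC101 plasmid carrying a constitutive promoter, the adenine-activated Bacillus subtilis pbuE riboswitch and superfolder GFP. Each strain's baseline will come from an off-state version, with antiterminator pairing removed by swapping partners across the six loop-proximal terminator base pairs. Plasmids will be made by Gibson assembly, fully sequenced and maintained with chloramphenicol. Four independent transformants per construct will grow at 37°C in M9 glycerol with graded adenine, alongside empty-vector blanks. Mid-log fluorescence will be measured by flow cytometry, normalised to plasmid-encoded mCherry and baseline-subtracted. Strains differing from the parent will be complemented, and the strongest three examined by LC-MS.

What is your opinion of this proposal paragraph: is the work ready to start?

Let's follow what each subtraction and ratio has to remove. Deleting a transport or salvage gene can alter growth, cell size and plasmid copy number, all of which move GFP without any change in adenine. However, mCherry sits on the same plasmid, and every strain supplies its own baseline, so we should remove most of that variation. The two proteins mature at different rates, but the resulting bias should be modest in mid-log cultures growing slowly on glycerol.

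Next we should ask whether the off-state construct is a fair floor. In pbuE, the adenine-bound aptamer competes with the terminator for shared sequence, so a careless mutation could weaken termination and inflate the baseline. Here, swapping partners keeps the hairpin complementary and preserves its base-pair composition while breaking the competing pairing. But does a paired hairpin necessarily terminate? The sequence cannot tell us. Experimental evidence on this kind of switch, though limited, shows that four or more loop-end flips can impair termination despite intact pairing. Our six-flip baseline may therefore be bright, and subtracting it could erase real signal.

We should rebuild it before screening. First, make one-, two- and three-flip versions. Next, make aptamer-deleted copies of these and the wild type, removing the antiterminator's upstream strand too. Measure everything in the parent, using four transformants at zero and maximum adenine. Calculate readthrough by dividing each aptamer-deleted signal by that of a terminator-free reporter, after subtracting blanks from both. Finally, adopt the smallest mutant that stays off at both doses with near-wild-type readthrough.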